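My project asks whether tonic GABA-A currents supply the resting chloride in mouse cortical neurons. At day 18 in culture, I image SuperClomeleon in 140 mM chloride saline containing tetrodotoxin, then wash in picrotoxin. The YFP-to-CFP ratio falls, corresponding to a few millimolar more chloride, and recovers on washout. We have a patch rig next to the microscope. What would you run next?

Repeat the picrotoxin application after exchanging all but 8 mM of external chloride for gluconate, and separately measure its voltage effect in normal saline with gramicidin patches. Closing one chloride pathway can depolarize a neuron enough to increase entry through others, so blaming YFP's pH sensitivity now would be premature.

Influx is the likely reading if the substitution abolishes the ratio change and picrotoxin depolarizes cells to above their chloride reversal potential. Confirm that tentative link by holding voltage fixed. If the change persists in gluconate, check pH and optical artifacts.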